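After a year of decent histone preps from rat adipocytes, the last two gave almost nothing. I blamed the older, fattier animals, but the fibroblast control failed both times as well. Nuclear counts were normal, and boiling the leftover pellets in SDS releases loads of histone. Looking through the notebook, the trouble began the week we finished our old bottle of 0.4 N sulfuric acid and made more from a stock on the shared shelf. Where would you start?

Start by remaking the acid. It is almost certainly too weak, leaving the histones in the pellet. The shared stock may have been already diluted or mislabeled.

- Check the suspect solution with narrow-range pH paper. It should read below 1, although titration is more decisive: 1 mL should neutralize 4 mL of 0.1 M NaOH.
- Using a trusted bottle of concentrated sulfuric acid (36 N), slowly add 1.1 mL to about 90 mL of cold water and make up to 100 mL.
- Compare both acids on split fibroblast nuclei before risking more adipocytes. If both fail, try purchased 0.2 N HCl and check for leftover wash buffer neutralizing the acid.

Keep any unboiled pellets you froze, since extracting them with good acid may rescue those preps.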